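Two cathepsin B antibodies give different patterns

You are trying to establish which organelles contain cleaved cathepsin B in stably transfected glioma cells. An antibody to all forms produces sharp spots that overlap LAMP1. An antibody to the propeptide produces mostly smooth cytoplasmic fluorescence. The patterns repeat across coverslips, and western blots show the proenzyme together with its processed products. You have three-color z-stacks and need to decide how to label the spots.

**Possible causes.** The propeptide may have been removed. Alternatively, it may be present but shielded by local folding or a binding partner. Western blots unfold proteins, so good antibody performance there does not guarantee access inside an organelle. Calling every propeptide-negative spot cleaved can inflate that form and undercount the proenzyme, potentially misidentifying all the spots.

**Essential check.** Find out whether the patterns still disagree when cleavage is undetectable.

1. Screen parental, mock-transfected or other cells by reducing blot for a line with proenzyme and no processed bands. Do not accept protease inhibitor treatment as a substitute without blotting, as cleavage can persist.
2. Label control and test cells side by side with both antibodies and LAMP1, using the same microscope settings.
3. Score the spottiness of each cathepsin channel as its coefficient of variation, which is 100 × standard deviation / mean pixel intensity. Measure each cell's cytoplasm on a summed stack with the nucleus excluded.
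4. Obtain each channel's Pearson correlation with LAMP1 in three dimensions.
5. Using means from three or more independent cultures, compare the difference between antibodies in the control with that in the test line.

**Decision.** If the control retains the difference, these stains cannot tell you which form occupies the spots. Describe them as containing cathepsin B with no accessible propeptide epitope, and state that this may be processed enzyme, shielded proenzyme, or both. Use that description also when you cannot obtain a control. If the difference accompanies cleavage only, confirm the assignment with a vesicle-fraction blot or an antibody specific to the cleaved terminus.

**Limits.** Shielding is an inferred explanation with support from just one cell background. Blots can miss small amounts of cleaved protein, and antibodies can bind other targets. Stain knockout cells to check specificity. If your construct comes from another species, verify recognition of both it and the native protein.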